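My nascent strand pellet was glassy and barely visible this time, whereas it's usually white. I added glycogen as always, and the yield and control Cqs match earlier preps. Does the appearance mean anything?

No, with your usual yield and control Cqs, it's nothing to worry about. Whiteness mostly reflects coprecipitated salt and how wet the pellet is, and clean pellets are often glassy. Isopropanol also tends to give clearer pellets than ethanol. The nascent DNA itself is far too scarce to see, so carry on with this prep as normal.

The only practical risk is losing a pellet you can barely see. Spin with the tube hinge facing outwards so you know where it sits, and pipette from the opposite side. Blue-dyed glycogen helps if you'd like an easier target next time.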